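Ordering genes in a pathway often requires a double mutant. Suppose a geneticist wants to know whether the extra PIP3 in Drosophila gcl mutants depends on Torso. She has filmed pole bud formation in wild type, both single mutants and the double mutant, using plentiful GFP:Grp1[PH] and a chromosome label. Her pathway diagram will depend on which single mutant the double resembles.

Divide mean membrane by mean cytoplasmic intensity in each bud, using raw movies aligned on cycle 10 metaphase. Average per embryo, plot the preceding five minutes, and compare genotypes at metaphase by Mann–Whitney test. The decrease from losing Torso may not show 150 seconds earlier.

Overall polar brightness can suggest the wrong pathway, because abundant sensor lingers and even spreads without Torso, possibly binding other lipids when PIP3 is scarce. A bright double mutant therefore does not establish Torso independence. Evidence for this behavior is limited, so confirm it with another sensor.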